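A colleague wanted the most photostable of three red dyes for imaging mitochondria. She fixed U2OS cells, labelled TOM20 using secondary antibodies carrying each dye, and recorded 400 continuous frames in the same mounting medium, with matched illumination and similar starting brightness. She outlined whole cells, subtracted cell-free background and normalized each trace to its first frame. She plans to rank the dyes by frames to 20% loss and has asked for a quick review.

Her analysis is suitable. Whole-cell traces become misleading when illumination injures living mitochondria and they release dye that continues to fluoresce in the endoplasmic reticulum. Under those conditions, a cell can stay bright while its mitochondria lose their label, and intensity has to be followed within mitochondria frame by frame.

These cells are fixed, however, and the dyes are covalently attached to antibodies bound to TOM20. The label's position does not depend on mitochondrial health, and the organelles will not swell in response to light. A decline inside the cell outline therefore reflects fading of the label where it was placed. Segmenting every frame would add work without improving the answer.

She should go ahead with [C(n) − B(n)]/[C(1) − B(1)], where C is the cell mean, B is background and n is the frame number. She can read off where each trace crosses 0.8, show the variation between cells, and include the fraction left at the end. The resulting order applies to the mounting medium and illumination she used.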